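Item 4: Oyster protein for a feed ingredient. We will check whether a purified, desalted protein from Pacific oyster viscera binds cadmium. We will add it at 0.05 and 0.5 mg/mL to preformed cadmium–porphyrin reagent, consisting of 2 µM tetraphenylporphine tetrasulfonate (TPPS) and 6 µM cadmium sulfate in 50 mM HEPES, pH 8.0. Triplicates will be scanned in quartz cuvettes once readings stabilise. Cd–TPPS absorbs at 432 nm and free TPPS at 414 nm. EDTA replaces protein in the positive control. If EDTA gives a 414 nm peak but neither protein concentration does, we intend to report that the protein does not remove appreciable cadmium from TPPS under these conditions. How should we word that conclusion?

We have 6 µM cadmium and only 2 µM porphyrin, so at least 4 µM metal is available before the protein needs to take any from TPPS. A protein could bind that excess and leave the spectrum alone. That would undermine a claim of no cadmium binding, but our sentence concerns only removal from TPPS, so it survives. HEPES complexes cadmium weakly, desalting limits stray chelators, and waiting for stable readings reasonably covers slow exchange.

The harder question is whether removal would have to give us a peak at 414 nm. That is where free TPPS absorbs in buffer, but it is a large aromatic molecule with four negative charges, and proteins can bind it at hydrophobic or cationic patches. Binding can move its band to around 420 nm or beyond. If our protein were 50 kDa, we would have 1 and 10 µM, potentially enough to hold much or all of the dye. We could then strip out cadmium and see only a shifted band or a shoulder beside 432 nm.

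EDTA cannot settle this, because it shows us released TPPS with no protein present. Nor do two concentrations protect us, since more protein would increase both removal and dye binding. We don't know that this protein binds TPPS, but we need to see where the metal-free dye absorbs in its presence before a missing peak means anything.

We should add cadmium-free TPPS plus protein at both concentrations, since masking is a plausible, unproven risk. Only if the test spectra retain their 432 nm band undiminished, and clearly differ from those controls, can we confidently write: “The protein did not detectably remove cadmium from TPPS under these conditions; this does not exclude cadmium binding.” A missing 414 nm peak alone does not justify that sentence.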